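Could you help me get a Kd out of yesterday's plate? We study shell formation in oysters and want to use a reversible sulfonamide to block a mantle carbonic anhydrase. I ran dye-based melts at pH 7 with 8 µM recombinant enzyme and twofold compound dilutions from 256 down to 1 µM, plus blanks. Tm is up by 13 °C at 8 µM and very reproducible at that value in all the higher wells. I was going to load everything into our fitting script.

Please hold off on fitting everything. Your curve stops rising at 1:1, which can happen with picomolar binders, possibly through slow dissociation. For a given Tm, the inferred Kd scales with free ligand, so those upper wells could make your compound look over ten times weaker.

First, measure the active enzyme concentration, because the answer depends on it, and add several doses between 4 and 16 µM.

Then fix the unfolding parameters and binding enthalpy in a ligand-depletion model. Make it pass through the blank and the earliest saturated dose. Leave the later wells on the graph with zero weight.

Run another plate at pH 5 to loosen binding, provided your enzyme stays folded, and use unfolding parameters determined there. Obtain pKa values for your sulfonamide (pKs) and the oyster enzyme's zinc-bound water (pKz). For each plate, calculate:

intrinsic Kd = observed Kd/[(1 + 10^(pKs − pH))(1 + 10^(pH − pKz))].

A gap beyond about twofold leaves your number unconfirmed. Support for this approach comes only from carbonic anhydrase IX, so I would also do calorimetry at a pH giving nanomolar binding, perhaps 10.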